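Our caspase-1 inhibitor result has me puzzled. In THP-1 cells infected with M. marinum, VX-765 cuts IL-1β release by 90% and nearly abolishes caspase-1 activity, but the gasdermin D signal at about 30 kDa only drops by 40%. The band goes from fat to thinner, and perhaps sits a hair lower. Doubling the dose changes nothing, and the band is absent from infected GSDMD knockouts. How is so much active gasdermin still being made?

It may not be active gasdermin. Mycobacteria-infected THP-1 cells can give two GSDMD bands only 1 to 2 kDa apart, with the upper matching the pore-forming fragment. My best bet is that your fat band contains both, and VX-765 removes the caspase-1 product, uncovering the smaller one. The knockout shows that both are GSDMD, but not where they were cut or whether they form pores.

The lower band's protease and activity are unknown. THP-1 cells contain elastase and cathepsin G, which can cut just upstream of the caspase site at Asp275. This could happen in infected cells, where such fragments can form pores, or after lysis, where they mean nothing biologically. The next candidate is caspase-8, which cuts at Asp275 itself and would fit if the shift proves illusory. Caspase-4 is less likely because VX-765 inhibits it too.

First, rerun your existing samples at 20 µg or less on a long 12% Bis-Tris gel, beside THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Quantify only the band that co-migrates with this reference, and measure the other separately as unassigned. If alignment is unclear, mix sample and reference in one lane. Probe duplicate blots with your current antibody and one specific for the Asp275 cleaved end. If the co-migrating, cleavage-specific signal falls by about 90% while the lower band persists, you have a second fragment. Keep exposures short and include a dilution series, since a saturated band could make a large drop look like 40%.

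At the next infection, lyse parallel wells in your usual buffer and directly in hot SDS sample buffer. If hot SDS eliminates the survivor, it was made in the tube, and you should switch lysis methods. If it persists, pretreat cells with VX-765 plus about 100 µM AEBSF for a noncaspase fragment, or plus 20 µM Z-IETD-FMK for an Asp275 fragment. Neither is very selective, so confirm a hit by knockout. If it remains ambiguous, mass spectrometry can map the cut. Blot precipitated supernatants too, because cells protected by VX-765 retain fragment that dying cells would lose.

To test activity, follow propidium iodide uptake in wild-type and GSDMD knockout cells, with and without VX-765. M. marinum damages membranes through ESX-1 independently of gasdermin, so only the GSDMD-dependent uptake that survives the inhibitor argues for working pores.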